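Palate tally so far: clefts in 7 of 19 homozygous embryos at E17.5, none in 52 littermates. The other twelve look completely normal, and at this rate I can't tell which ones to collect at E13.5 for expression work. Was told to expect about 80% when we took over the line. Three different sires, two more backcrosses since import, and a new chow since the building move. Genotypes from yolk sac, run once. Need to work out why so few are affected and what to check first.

My best bet is genetic background. Cleft penetrance is very sensitive to strain modifiers, and two more backcrosses could plausibly take it from 80% to 37%. Still, I'd check the genotypes first because that only takes a day. Retype all 19 from embryonic tissue, with known controls and separate wild-type and mutant reactions. Dropout of the wild-type band would make heterozygotes look like unaffected homozygotes. Maternal contamination of yolk sacs does the opposite, and 19 of 71 is close to the expected quarter, so I expect most calls to hold.

Next, split the tally by sire, backcross generation and date relative to the move. Clustering by sire or generation suggests background, although these numbers will only give a hint. Send the parents for a strain SNP panel, along with DNA from the imported mice if any remains. The fix is to cross back to the original strain or reimport the stock.

Chow comes next, since maternal folate and vitamin A can influence clefting. Compare the formulations, and if the drop follows the move, put some females on the old diet for about a month before mating to the same sires. Also ask for the counts and scoring behind the 80%. Chance alone is very unlikely to explain your gap if that figure is solid, but it may come from a few litters or include subtle defects. Check your twelve for soft palate and submucous clefts in coronal sections.

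At E13.5 the shelves haven't elevated, so you can't reliably pick future clefts by eye. Collect every homozygote, freeze each pair of shelves separately, and match to littermates by limb stage. Twelve homozygotes, or about six or seven litters, should include roughly four destined to cleft. Don't pool them, since direct targets may shift in all mutants while changes linked to clefting appear in only some. If penetrance stays low, add E14.5 to E15 embryos, when delayed elevation becomes visible.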